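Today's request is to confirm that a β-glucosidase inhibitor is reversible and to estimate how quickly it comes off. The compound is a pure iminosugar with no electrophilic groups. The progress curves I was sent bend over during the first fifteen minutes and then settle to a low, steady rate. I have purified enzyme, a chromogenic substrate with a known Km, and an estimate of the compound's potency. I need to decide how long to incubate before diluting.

I'll use one ordinary preincubation of about 30 minutes and then do the usual jump dilution. That comfortably covers the approach to equilibrium seen in the progress curves, provided I use at least as much inhibitor.

I would distrust that timing with a mild Michael acceptor, such as an unsaturated ester. Those can shut an enzyme down quickly and then take hours to bond permanently, so I would compare recovery after 1 and 12 hours against equally aged controls. This iminosugar has no electrophile, however, so there is no slow bonding step to wait for. An overnight sample would only age my enzyme.

I'll choose a concentration that occupies most of the enzyme beforehand but inhibits very little after a 100-fold dilution into substrate. A vehicle control will get the same half hour. Then I'll follow product until the rate is steady and fit the trace for its final rate and recovery rate constant. If activity returns to near the control, I'll report reversible inhibition, state the preincubation time, and take that constant as the approximate off-rate.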